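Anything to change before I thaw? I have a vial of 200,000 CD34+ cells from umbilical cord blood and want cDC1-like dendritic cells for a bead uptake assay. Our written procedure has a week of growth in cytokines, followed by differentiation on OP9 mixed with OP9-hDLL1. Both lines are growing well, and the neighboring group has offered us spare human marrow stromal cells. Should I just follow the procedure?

Yes, follow it. The time to change is when progenitors come from non-mobilized adult blood. Those may not multiply without feeders and can do badly on OP9 alone, so they benefit from going straight onto irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1. Yours are from cord blood, a source your procedure was developed for, so you don't need the spare stroma. Expand for the week, transfer to OP9/OP9-hDLL1 and differentiate. Labs report mixed outcomes with these cultures, so check your count after expansion and your XCR1+CLEC9A+ yield at harvest.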